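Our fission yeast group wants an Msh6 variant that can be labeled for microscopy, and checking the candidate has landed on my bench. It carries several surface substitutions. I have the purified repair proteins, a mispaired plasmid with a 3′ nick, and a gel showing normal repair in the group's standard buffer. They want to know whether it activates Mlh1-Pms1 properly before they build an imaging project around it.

That gel tells me the candidate works in one buffer. Around 100 mM KCl, faulty activation can yield normal repair that still requires active endonuclease, so adding a catalytically dead control would not reassure me. What matters most is a comparison at two salt concentrations, shared by the repair and nicking assays.

I will start with the pipetting sheet. At each stage, total salt equals the sum of each addition's salt concentration times its volume, divided by the reaction volume. Storage buffers count, and I will balance any differences between tubes.

Next I need repair to rely on Mlh1-Pms1, because surplus Exo1 can excise the long way around the plasmid. I will try 0.2 nM Exo1 with 5 nM DNA and adjust until little product forms without Mlh1-Pms1.

DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC will get ten minutes together at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before I add the other proteins. This preincubation fails with ATP and no divalent metal, although my preparations may not benefit from manganese.

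Then I will put candidate and wild type side by side at 100 and 140 mM total KCl. Those values come from slender evidence in budding yeast. If our wild type falters at 140 mM, I will try intermediate values and keep the highest that leaves it unimpaired.

At the same two totals, I will run thirty-minute reactions without Exo1, RPA or polymerase, separate the DNA on a denaturing gel, and probe the nicked strand. Two hours of repair could understate a partial defect.

From at least three experiments, I will report (candidate − background)/(wild type − background) for each assay and concentration. If that ratio drops with salt, I will recommend another design. If it holds, I still want a mutation rate from cells, since these reactions do not test everything Msh6 does.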